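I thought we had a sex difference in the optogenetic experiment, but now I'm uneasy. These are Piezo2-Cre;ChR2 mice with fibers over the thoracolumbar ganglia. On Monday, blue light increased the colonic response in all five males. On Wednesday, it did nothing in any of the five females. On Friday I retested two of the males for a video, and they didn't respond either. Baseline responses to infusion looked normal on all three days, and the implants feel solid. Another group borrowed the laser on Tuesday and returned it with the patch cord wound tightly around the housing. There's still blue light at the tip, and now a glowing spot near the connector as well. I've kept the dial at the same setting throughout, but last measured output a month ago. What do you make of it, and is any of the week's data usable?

The patch cord probably cracked when it was wound up. That glowing spot is escaping light, and a blue tip can still be far too weak to drive ChR2. Friday's unresponsive males argue for equipment failure rather than a sex difference.

Measure tip power at your usual setting, then swap cords. If output recovers to last month's value, it's the cord. Otherwise, clean the connectors and check the laser's coupling and output.

- Monday's data are usable, with power noted as unverified.
- Baseline infusion responses from all three days should stand.
- Wednesday's and Friday's light trials should be excluded as a technical failure, so the females are effectively untested.

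Retest with the sexes interleaved, using a Monday responder as your positive control, and measure power before every session. Activating Piezo2 neurons may sensitize the colon less in females, though that isn't settled. If they still don't respond, verify expression and fiber placement, then test the sex-by-light interaction.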